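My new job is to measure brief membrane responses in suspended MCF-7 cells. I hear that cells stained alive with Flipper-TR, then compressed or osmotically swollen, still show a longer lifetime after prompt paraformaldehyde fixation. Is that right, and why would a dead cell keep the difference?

Yes, they read longer than identically fixed controls. After compression, the gain is around a tenth with fixation at one minute, and absent with fixation ten minutes later. The likeliest explanation is that I would be seeing lipid packing as tension left it when the fixative arrived. Perhaps crosslinked proteins hold that arrangement, though fixative could instead affect swollen or porated cells differently. I will test 0.5× against 1× PBS, live and fixed. If swelling lengthens both readings, I will fix at one minute with matched controls.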